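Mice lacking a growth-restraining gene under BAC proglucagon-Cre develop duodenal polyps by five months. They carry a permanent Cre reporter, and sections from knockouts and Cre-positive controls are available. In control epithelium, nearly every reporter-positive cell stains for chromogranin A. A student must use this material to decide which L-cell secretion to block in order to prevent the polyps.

**1. What must be done before choosing a blocker?**

Count reporter-positive cells in the lamina propria and polyp stroma separately from the epithelium, after staining for GLP-1, vimentin and α-smooth muscle actin. The driver also reaches hormone-negative mesenchymal cells that emerge postnatally in villus cores. Losing a tumour suppressor in them can apparently produce polyps, so there may be no responsible L-cell secretion to block.

**2. Why is the chromogranin A result insufficient?**

Its denominator contains only epithelial cells. True specificity is the number of labelled GLP-1 cells over the number of labelled cells in all compartments. Work it out for both genotypes, because deletion may expand the stromal population. Adding HuC/D or CD45 would still leave that population unidentified.

**3. What would justify pursuing L cells?**

Assay gene expression and allele recombination in separated epithelial and stromal fractions, which whole-tissue PCR cannot tell apart. If both normally express the gene, delete it with an epithelium-restricted driver. Recurring polyps would support an epithelial cause. Their absence, together with heavily labelled stroma in the original polyps, would point towards mesenchyme.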